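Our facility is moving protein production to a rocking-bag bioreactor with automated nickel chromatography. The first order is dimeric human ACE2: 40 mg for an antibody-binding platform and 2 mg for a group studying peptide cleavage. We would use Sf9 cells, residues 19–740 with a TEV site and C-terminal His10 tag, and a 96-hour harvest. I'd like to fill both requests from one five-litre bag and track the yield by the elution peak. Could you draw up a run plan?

Split the order into two cultures. The wild-type ectodomain is a zinc carboxypeptidase and strips its own C-terminal His tag in Sf9 medium. A bag and an automated column leave that chemistry unchanged. Your single run would secrete ACE2 normally, send much of it to waste untagged, and show a small elution peak that looked like poor expression.

For the binding platform:

1. Introduce T371W, which obstructs the substrate pocket so that the tag survives. The protein remains dimeric and retains a little activity.
2. Grow it without EDTA. At about 10 mg/L, five litres should cover 40 mg. EDTA would pull even this mutant down to 1 mg/L or less.
3. Harvest at 96 hours and run your normal nickel program.
4. Compare antibody binding with wild type, using a little of the second batch. The mutant binds the SARS-CoV-1 and SARS-CoV-2 receptor-binding domains about as tightly as wild type, but your antibodies may use other surfaces.

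For the enzyme group:

1. Use wild type, and add EDTA to 1 mM when you infect the bag. Withholding zinc protects the tag throughout production.
2. Allow at least ten times as much culture per milligram. Two litres is the bare minimum for 2 mg, so use another five-litre bag.
3. Harvest at 96 hours and load an EDTA-resistant nickel column, because the chelator strips ordinary ones.
4. Keep the product in 100 µM EDTA.
5. Tell the users to dilute the EDTA to 1 µM, then incubate with 10 µM zinc chloride for 30 minutes at room temperature before each assay.

Save the flow-through from both runs. If a peak is small and the unbound ACE2 still has its tag, examine the resin, pH and medium as you would for any protein. Start the mutagenesis now and schedule two separate bags.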